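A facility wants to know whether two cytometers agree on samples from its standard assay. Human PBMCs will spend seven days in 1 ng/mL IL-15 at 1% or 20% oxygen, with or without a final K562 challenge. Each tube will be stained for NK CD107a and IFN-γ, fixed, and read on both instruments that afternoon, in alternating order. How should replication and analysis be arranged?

Signal decay is unlikely to favour either instrument, because the order alternates. The long culture before a single endpoint is more striking, since continuing turnover can erase an early treatment difference. Here, the hypoxic suppression visible on day 3 gives way by day 7 to equal degranulation and higher IFN-γ, apparently because normoxic controls divide and lose cytokine output.

That distorts conclusions only when one oxygen arm is judged against the other. This comparison is between two readings of the same fixed tube, so whatever happened in culture is common to both. Keep the standard day 7 harvest. Use several donors, include stimulated and unstimulated tubes to span the usual range, and plot each tube's difference between instruments against its mean. Estimate bias and limits of agreement, allowing for repeated tubes from each donor.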